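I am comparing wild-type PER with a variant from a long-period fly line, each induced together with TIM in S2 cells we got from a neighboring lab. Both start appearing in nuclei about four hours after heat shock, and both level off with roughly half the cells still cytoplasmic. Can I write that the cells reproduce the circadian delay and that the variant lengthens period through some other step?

Hold both conclusions until you test import capacity. PER rides in with TIM, which needs importin α1, and some S2 sublines seem short of it. That could produce your slow, partial entry and mask a difference.

First, co-transfect wild-type PER and TIM with either constitutively expressed, full-length importin α1 or empty vector. About two days later, give 30 minutes at 37°C, then fix hourly from zero to four hours and again at six and eight. Score at least 100 cells per condition blind, distinguishing nuclear from uniform staining. Immunoblot for endogenous importin too, because the evidence for subline shortages is limited.

If entry comes sooner or reaches more cells, repeat your variant comparison with a fixed importin dose, examining onset and plateau. Retain unsupplemented wells, since excess could hide a subtle defect. As a control, mutating TIM's nuclear localization signal should exclude both proteins regardless.

A shortened lag means import capacity contributes in your culture. Importin does not appear to limit period in flies, so test any circadian interpretation in pacemaker neurons.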